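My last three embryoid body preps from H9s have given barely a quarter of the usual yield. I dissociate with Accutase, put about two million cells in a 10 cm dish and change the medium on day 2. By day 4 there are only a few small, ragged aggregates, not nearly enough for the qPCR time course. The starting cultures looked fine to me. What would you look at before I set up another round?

My best bet is that the cells are dying as singles before they aggregate. You don't mention ROCK inhibitor, and Accutase-dissociated H9s survive poorly without it. Add 10 µM Y-27632 an hour before harvest and for the first 24 to 48 hours of suspension. If you already do, try a fresh aliquot. Harvest at 70 to 80% confluence, limit Accutase to about five minutes and pipette gently.

Low density is next. Two million cells in a 10 cm dish have few chances to meet, so try one to two million per well of an ultra-low attachment six-well plate, in 3 ml. Aggregating in your maintenance medium for the first day also helps, but use it unconditioned. In fibroblast-conditioned medium with continued Y-27632, sparse cells can attach separately even to untreated plastic instead of aggregating.

You could also be discarding small aggregates on day 2. Let them settle in a conical tube for ten minutes, or spin at 100 g for a minute, and check the supernatant.

Before committing to the time course, compare both densities with fresh inhibitor and look at 24 hours. Mostly dead singles point to survival, improvement at the higher density to poor contact, and good aggregates that later vanish to handling. If cells have stuck down, check the medium and change the plastic.

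If yields stay low, use dispase-lifted clumps, or spin 3,000 to 5,000 cells per well into low-attachment round-bottom 96-well plates. If those fail too, test for mycoplasma and thaw an earlier vial.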